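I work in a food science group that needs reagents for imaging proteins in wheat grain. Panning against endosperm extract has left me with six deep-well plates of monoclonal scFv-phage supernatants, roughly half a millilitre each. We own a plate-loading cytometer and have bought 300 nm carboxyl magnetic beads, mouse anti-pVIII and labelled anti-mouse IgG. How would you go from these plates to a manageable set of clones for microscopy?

Add your anti-pVIII while the beads are still sitting in the phage supernatant, and save the washing for afterwards. Your wells contain unknown amounts of phage, some of which will adhere nonspecifically. Washing first leaves these available for full labelling, so a high-yielding nonbinder can resemble a hit. Free phage seem to divert the excess antibody, while real binders can still give enough signal to be found.

1. Attach the extract covalently to the beads, and make sure antibodies to known endosperm proteins recognise them.
2. Pilot the steps below using phage with no scFv, diluted over your expected titres, both with and without a wash before the primary. Add a known binder if you have one, to see whether it stays visible. Adopt the version whose background changes and scatters least, because all six plates will share one cutoff.
3. Give each well 40 µL of beads holding about 200 ng of protein and 100 µL of supernatant. Keep them at 4°C overnight.
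4. Bring the mixture to 1 µg/mL anti-pVIII without pelleting or exchanging the liquid. Shake at room temperature for one hour.
5. Centrifuge for 10 minutes at 8,000 × g, or as your beads and plates require. Remove the liquid and give one PBS wash.
6. Label with secondary at about 4 µg/mL, then measure geometric mean fluorescence over 10,000 events.
7. Calculate each clone's signal divided by the mean signal of the control dilutions. Two is a practical, if arbitrary, pass mark.
8. Titre and sequence passing clones and try them on grain sections. Expect some to fail, since yield, display level and antigen abundance all contribute to brightness.

Please don't skip the pilot. This approach rests on one system at roughly 10^8 to 10^10 phage/mL, and neither its mechanism nor its effect on sensitivity is established. Extra primary could cancel the advantage, so pilot again if you increase it.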